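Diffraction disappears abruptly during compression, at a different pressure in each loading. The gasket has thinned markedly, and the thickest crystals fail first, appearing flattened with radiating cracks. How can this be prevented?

The crystals are almost certainly being crushed between the anvils as the gasket thins, so keep the chamber deeper than the crystal at your highest pressure. Measure the failed gaskets beside the hole and choose crystals no thicker than about half to two thirds of that depth. Plates lying flat are ideal.

Next, make the gasket more stable. Pre-indenting hardens the metal and gets much of the thinning done before loading. For protein work with culets of 800 to 1000 microns, a reasonable start is full-hard stainless steel indented to about 200 microns, with a centered hole of 300 to 350 microns and a crystal 50 to 80 microns thick. Scale these down for smaller culets. Simply starting thicker can make the hole unstable, so if steel still flows too much, use rhenium.

If the collapse comes early, with little rise in pressure, suspect a bubble or leak, because the trapped liquid helps support the chamber. Clean and deburr the gasket, reseat it in its original orientation, fill it completely and close promptly. If the hole instead drifts sideways or thins unevenly, check its centering and make sure the anvils are parallel.

The quickest way to distinguish these faults is a trial with only medium and ruby. Go slightly beyond your target, photographing the hole at each step, then measure the recovered gasket. During real runs, stop if the hole starts expanding or the ruby lines suddenly broaden. Use a ruby much smaller than the crystal so that it cannot bridge the anvils itself.

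If you only have thick crystals, cleave them or grow smaller ones by heavier seeding. Where you need their full size for signal, larger culets will support a deeper chamber at the cost of maximum pressure. Collect datasets on the way up until the setup is proven, since a crushed crystal will not recover.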